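# Rotarod after injury: record the attempt separately from the latency

When a motor test needs an injured animal's cooperation, a zero can mean "tried and failed" or "did not try". In male Wistar rats with severe thoracic spinal cord contusion, some animals that mastered the Rotarod before injury do not grasp the rod with their forepaws afterwards. This can affect a third to a half, whatever their treatment. Scoring them 0 s, like rats that try and fall at once, adds variability and hides which zeros were attempts.

## Why it matters

One possible explanation is unwillingness, since the lesion lies below the forelimb segments. Alternatively, these rats may have too little trunk and hindlimb support, especially as they gain weight.

If rats decline regardless of ability and treatment, zeros shrink group differences, because a non-attempting fraction p multiplies each group's expected mean by (1 − p). If they are the most impaired animals, their zeros are roughly right, and dropping them overstates recovery.

## What to do

1. Fix the attempt criterion and analysis rule in advance. For example, count grasping the rod with the forepaws as an attempt.
2. Have a blinded observer record grasp or no grasp on every filmed trial, separately from latency. This records behavior and does not prove unwillingness.
3. Report non-attempts by group and week. Analyze with and without their zeros, and say whether the conclusion changes.
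4. Compare non-graspers with rats that stay on, using that week's open-field locomotor (BBB) score, body weight, pain signs and cage-lid grip. Allow a fixed number of retries. Refusal is likely if non-graspers perform well on a retry or match the others on all these measures. If they cluster at low BBB scores or high weights, dropping their zeros can bias the result.
5. If this check points to refusal, the first thing to try is treating persistent non-attempts as missing.

## How far it reaches

This can happen after brief training (four 5 min sessions at 5 rpm over two days), with accelerating tests (5 to 15 rpm) from day 4 after injury. Don't assume that it carries over to milder injuries, longer training, females, other strains or mice.

## When plain scoring works

A rat that grasps and tries but falls at once earns 0 s and stays in. If nearly every rat attempts, plain latency is enough. Even with zeros included, the test can detect recovery over the first four weeks.

## The decision

Always record attempts and show both analyses. Keep the zeros in the main analysis unless your prespecified check points to refusal.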